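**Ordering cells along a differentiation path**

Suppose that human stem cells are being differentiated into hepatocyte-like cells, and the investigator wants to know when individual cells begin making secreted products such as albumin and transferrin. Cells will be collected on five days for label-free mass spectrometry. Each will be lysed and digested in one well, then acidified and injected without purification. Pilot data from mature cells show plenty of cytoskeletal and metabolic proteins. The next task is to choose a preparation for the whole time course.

Most people would first try only buffer, detergent and protease, dropping reduction and alkylation to limit losses. Yet albumin and transferrin are rich in disulfides. Without reduction, many of their peptides go unidentified, so low early amounts may be missed and production may appear to start late.

The remedy is to include dithiothreitol (DTT) in the master mix and omit only alkylation. DTT maintains free thiols during digestion, and acid preserves them afterward. The amounts below are conventional starting points.

1. Freshly combine 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Two proteases leave fewer missed cleavages, and low detergent limits buildup in the LC system.
2. Sort each cell into 1 µL, automating dispensing and incubation where possible.
3. Incubate for two hours at 50 °C, guarding against evaporation.
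4. Immediately add 3 µL of 0.5% TFA to reach about pH 2. Keep the plate cold and inject from the well.
5. Search with cysteine unmodified. Fixed carbamidomethylation would conceal the recovered peptides.
6. Compare the target proteins' detection rates and intensities across days, remembering that nondetection does not prove absence.

The gain may approach one fifth for precursors and is smaller for proteins. Because laboratories report mixed outcomes, verify it before the time course. Test 0, 0.5, 1 and 2 mM DTT on size-matched cells from one plate, injected in random order and searched without match-between-runs or multi-cell references. Adopt the lowest concentration at which cysteine precursors level off without fewer total identifications or more missed cleavages.

If cysteine peptides are missing, inspect the search settings and then the age of the DTT. If they fade along the queue, check pH and waiting time. Long-term stability is not established, so do not bank early plates without testing storage. Alkylate if peptides will return to neutral or basic pH, and omit DTT if native disulfides are the subject.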